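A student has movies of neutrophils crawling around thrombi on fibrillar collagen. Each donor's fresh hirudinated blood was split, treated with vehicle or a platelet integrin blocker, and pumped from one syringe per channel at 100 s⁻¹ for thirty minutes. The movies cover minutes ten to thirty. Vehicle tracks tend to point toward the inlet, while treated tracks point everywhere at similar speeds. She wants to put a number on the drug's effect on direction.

Start with what produces a step. Growing thrombi probably release attractants that flow draws into downstream plumes, although these plumes have only been modeled. A cell climbing one moves upstream. Replacing blood with buffer or stopping the pump removes this preference even in healthy cells, which would confound a drug comparison. Here, blood flowed throughout both recordings, so the ordinary paired comparison is valid.

Exclude rolling cells and let x increase downstream. A crawling step has length L = √(Δx² + Δy²), so its upstream component per unit length is u = −Δx/L, for L above zero. This equals 1 directly upstream and −1 directly downstream. With no preferred direction, opposite steps are equally likely, and the expected value is zero. Guidance upstream makes it positive.

Average u within each cell, then across cells in each channel. Subtract vehicle from treated for each donor, and report the mean difference with its confidence interval. Report speed, L/Δt, separately. A fall in u at unchanged speed means that the drug weakens guidance while leaving crawling intact.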